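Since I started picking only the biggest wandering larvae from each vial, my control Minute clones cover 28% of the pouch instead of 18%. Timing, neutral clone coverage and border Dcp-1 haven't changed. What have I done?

You've most likely started selecting females. They are larger than males at wandering, so picking the biggest turns a mixed sample into a mostly female one. Minute clones tend to cover more of the pouch in females, while neutral coverage and border death are similar in both sexes, which is just your pattern. The mechanism is unknown, but unchanged neutral coverage argues against altered induction, and unchanged Dcp-1 points more towards growth than border killing.

Next time, take wanderers regardless of size and sex them before dissection. Male gonads are obvious clear ovals in the fat body about two thirds of the way back, while ovaries are much smaller. Score coverage by sex within the same vials, recording larval or pouch size too. If I'm right, females will sit near 28%, males lower, and the pooled value near your old 18%.

If coverage instead rises with size within each sex, you're probably selecting the best-fed larvae, so standardise density at about 30 per vial. Also check the markers if balancers segregate, since choosing by size can enrich one genotype, especially by excluding Tubby larvae.

From now on, pick by stage and genotype, and compare within sex, with controls in every heat-shock batch. Don't pool the two sets of controls, and recheck any experiment where controls and test larvae were picked differently, since a female-rich sample can mimic rescue.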